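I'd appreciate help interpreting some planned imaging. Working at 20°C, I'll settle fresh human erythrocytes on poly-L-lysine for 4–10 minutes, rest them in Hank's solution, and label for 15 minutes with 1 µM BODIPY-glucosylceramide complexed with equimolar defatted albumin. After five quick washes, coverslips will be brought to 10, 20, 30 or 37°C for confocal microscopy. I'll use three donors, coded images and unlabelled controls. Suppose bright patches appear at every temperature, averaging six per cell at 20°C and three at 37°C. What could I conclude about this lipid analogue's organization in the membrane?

Let's start with where the probe sits. Albumin delivers it to the outer leaflet, and mature erythrocytes have essentially no endocytosis, so we aren't looking at endosomes. If it mixed uniformly in a smooth membrane, we would see even fluorescence across the flattened face of each cell.

We do label at 20°C, so could the patches at 37°C be leftovers of cooling? With a rough diffusion coefficient of 0.1–1 µm² per second, a lipid leaves a micrometre-sized patch in seconds and explores the cell within a minute or two. Leftovers would have to outlast the minutes needed to warm the coverslip and find a field, despite no longer being stable. That is unlikely for small lipid assemblies after such mild cooling. Patches that remain once the sample is warm are more plausibly being maintained at that temperature.

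We should also ask whether a bright spot is just extra membrane, since adding lipid to the outer leaflet can raise spicules. For that to explain the counts, most patches would have to coincide with bumps or folds. Adhesion to poly-L-lysine tends to flatten the contact face, and crenation is recognizable in transmitted light or on focusing through the cell. For patches on smooth, spread membrane, local enrichment is the better reading.

So we can conclude that BODIPY-glucosylceramide is unevenly distributed in the membrane of these attached, living cells, concentrating in domains that are present even at body temperature. Their visible number depends on temperature, halving between 20 and 37°C, which fits weaker lipid segregation on warming. Counts alone don't tell us whether domains dissolve, merge or fade below detection, or what holds them together. The conclusion applies to the analogue in this preparation, and extending it to native glucosylceramide in circulating cells would take separate evidence.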